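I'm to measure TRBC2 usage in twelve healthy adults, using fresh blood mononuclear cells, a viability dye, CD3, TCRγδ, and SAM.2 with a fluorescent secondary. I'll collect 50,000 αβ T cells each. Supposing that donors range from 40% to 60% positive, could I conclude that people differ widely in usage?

Each percentage counts cells bright enough to cross a line. When a label is weak, real positives fall short, and the share lost needn't be equal between samples. Here SAM.2 could leave dim TRBC2+ cells among the negatives, so my lowest donors might just be those who stain worst.

Anti-TRBC2 clones aren't interchangeable. Under indirect staining, SAM.2 can give lower, more scattered counts than JX1.1. Laboratories report mixed results, so I must check mine before interpreting any spread.

I'll co-stain several donors with directly conjugated anti-TRBC1 (JOVI.1), confirming that the secondary binds only SAM.2 and that nothing weakens JOVI.1. I should see two distinct clusters, at most about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points. If double negatives abound beside a clean TRBC1 cluster, dividing by single positives won't remove the bias. I'll validate another clone, then report against all αβ T cells.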